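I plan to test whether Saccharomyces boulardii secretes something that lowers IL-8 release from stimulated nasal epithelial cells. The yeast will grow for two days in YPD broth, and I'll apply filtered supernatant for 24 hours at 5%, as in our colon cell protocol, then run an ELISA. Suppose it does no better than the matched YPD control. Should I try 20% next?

You would be escalating an exposure that was chosen for different cells. Past their tolerance, cells lose general function, and almost anything they produce can look specifically inhibited. Pharmacologists meet a related problem with some drugs that directly activate the energy sensor AMPK. High doses also impair mitochondria, which activates the same sensor and exaggerates the direct effect.

In your wells, more supernatant means more YPD. If that injures nasal cells, IL-8 could fall in both groups and bury a real yeast effect. At 20%, a small difference between two failing cultures could then pass for anti-inflammatory activity.

I can't say whether YPD does this, but the bacterial broth MRS shows that supernatant doses don't travel between lines. With no bacteria in it, roughly 3% can halve the MTT viability signal of BEAS-2B airway cells within a day, while H69 cholangiocytes need ten times as much. Once broth dominates, matching it in a control won't save the experiment.

So try going down. Test pH-matched YPD at 5%, then halve from 4% to 0.0625%, measuring viability and stimulated IL-8 at 24 hours. Retest supernatant only where broth leaves viability around 90% or higher and the IL-8 response intact.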